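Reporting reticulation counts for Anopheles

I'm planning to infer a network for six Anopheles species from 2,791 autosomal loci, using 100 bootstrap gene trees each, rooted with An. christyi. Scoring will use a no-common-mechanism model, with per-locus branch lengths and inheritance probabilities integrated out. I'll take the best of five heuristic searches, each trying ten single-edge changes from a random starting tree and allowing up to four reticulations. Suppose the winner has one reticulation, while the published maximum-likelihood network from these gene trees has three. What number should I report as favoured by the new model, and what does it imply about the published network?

Let's start with what makes a heuristic winner meaningful. Hill climbing relies on having enough moves to get near an optimum, which a short run can manage only in a small space or from a good start. Six species already give us 945 rooted trees, and reticulations multiply that enormously. We have five random starts and just fifty proposals altogether. To reach a good three-reticulation network, one run must repair its starting tree and place three suitable extra edges within ten tries, many of which will be rejected. That is very unlikely, so we could easily finish with one reticulation even if three scored far better. Allowing four doesn't mean we explored four, and having 2,791 loci sharpens the scores without extending the search.

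We should also ask whether the model itself prefers fewer reticulations. It might, because integrating inheritance probabilities separately at each locus means that we can't fit a small shared value for a weak introgression event. Such an edge can then cost more across the unaffected loci than it gains. But this search can't separate that preference from simply stopping early.

So we shouldn't report any number as favoured yet. One is merely the count in the best network visited, and it is no evidence against the published three. We should score the published network and its reduced versions under the new model, then search from those and from random starts for thousands of moves, until independent runs agree on the best scores for zero to four reticulations.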